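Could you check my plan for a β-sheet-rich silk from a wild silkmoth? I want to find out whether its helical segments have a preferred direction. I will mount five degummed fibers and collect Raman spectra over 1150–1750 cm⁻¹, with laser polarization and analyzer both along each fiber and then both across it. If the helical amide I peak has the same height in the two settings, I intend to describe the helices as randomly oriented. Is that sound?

The measurement is fine, but equal heights would not prove randomness. Certain tilt angles or opposing contributions also give that result. In recluse spider ribbon silk, helical amide I shows no preference even though other helix-associated bands are clearly polarized. Your moth silk may differ in helix composition and band overlap, so treat this as a risk that is cheap to check.

Fit each pair of spectra with Gaussian–Lorentzian peaks, sharing positions, widths and shapes between the settings. Use the heights to calculate P = (I∥ − I⊥)/(I∥ + I⊥) at 1658 cm⁻¹ and also at 1266 and 1416 cm⁻¹. Do this for all five fibers, then change the number and widths of neighboring peaks. Any polarization that depends on those choices is inconclusive.

A clearly polarized 1658 cm⁻¹ peak removes the ambiguity. If it is near zero while the other two stay polarized, call the orientation unresolved, since those bands might include intensity from other aligned structures. Write "no detectable helix alignment" only if all three are near zero.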